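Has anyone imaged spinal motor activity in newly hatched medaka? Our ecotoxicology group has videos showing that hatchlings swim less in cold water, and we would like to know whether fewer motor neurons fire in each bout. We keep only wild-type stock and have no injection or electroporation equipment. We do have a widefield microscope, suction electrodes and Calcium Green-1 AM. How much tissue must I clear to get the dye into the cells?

Motor neurons can take up AM dye applied to muscle, probably through their axons, so try removing only the skin. Going deeper risks cutting those axons and staining interneurons. This approach comes from zebrafish aged four to six days, where the evidence is limited, so both doses and selectivity need validating in medaka.

1. Make a stock of 50 µg Calcium Green-1 AM in 20 µL of 1:4 Pluronic F-127:DMSO. Dilute it fiftyfold in Ringer's to about 40 µM.
2. Anesthetize with 0.02% tricaine and confirm that the fish is unresponsive. Lift the midbody skin off both sides without tearing muscle.
3. Keep the muscle in dye for an entire hour in the dark, since less time may give faint somata. Wash thoroughly.
4. Immobilize with 0.1 mM α-bungarotoxin and rinse away the anesthetic.
5. Film at about 20 Hz through a 20× or 40× dipping lens, recording a motor nerve at a cleft between muscle segments.
6. Subtract background and find ΔF/F = (F − F0)/F0, with F0 averaged over about ten quiet frames. Try 10% as the activity cutoff, and compare it with the noise between bouts. Silent cells may be well loaded. In zebrafish, roughly a third sit out any given bout, though this varies widely.
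7. Obtain medaka with GFP-labeled motor neurons if you can, and repeat the loading with Rhod-2 AM, whose color is distinguishable from GFP. Count the fraction of green cells that are red and the fraction of red cells that are not green. The zebrafish benchmarks are a little over 80% and around 5%, with little sensory labeling. Calcium Green is only assumed to distribute likewise, and Rhod-2 responds too weakly for your activity measurements.

Without that check, call the cells putative motor neurons, because some interneurons also lie ventrally and fire with swimming. Certainty about every cell requires genetic labeling.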